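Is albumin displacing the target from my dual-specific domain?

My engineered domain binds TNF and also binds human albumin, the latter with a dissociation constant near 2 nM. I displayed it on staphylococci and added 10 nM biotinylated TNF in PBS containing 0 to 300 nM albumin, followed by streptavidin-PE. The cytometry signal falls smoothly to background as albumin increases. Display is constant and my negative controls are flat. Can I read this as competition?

Yes. An upward-drifting baseline, which calls for an unrelated binder of the same target as a reference, is a concern at hundreds of micromolar albumin. Your series ends at 300 nM, roughly a thousandfold lower, so the usual reading applies.

Subtract background, divide by display level and normalize to the albumin-free sample. Compare the curve with (T + Kt)/[T + Kt(1 + A/Ka)], where T and A are free TNF and albumin, and Kt and Ka are their dissociation constants. A collapse is expected when a tight albumin binder cannot hold both partners at once.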